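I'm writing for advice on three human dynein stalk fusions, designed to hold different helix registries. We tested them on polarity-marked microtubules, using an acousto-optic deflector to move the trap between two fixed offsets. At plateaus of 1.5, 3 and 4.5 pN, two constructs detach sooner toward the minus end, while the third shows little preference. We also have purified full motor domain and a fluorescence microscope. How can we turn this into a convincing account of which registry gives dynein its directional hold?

First establish which of those preferences persist under slow loading. Your deflector moves the trap so quickly that the bond may experience over ten thousand piconewtons per second before the plateau. Such jumps can accelerate forward release in a fragment that behaves symmetrically under ramps. Your constructs could therefore differ in their response to the jolt, which neither extra events nor a dwell-time cutoff would reveal.

1. Remeasure all three preparations with a stationary trap and constant-speed stage sweeps along the microtubule. Aim for 5–6 pN/s, using 0.06 pN/nm at 90 nm/s for tight binders and 0.025 pN/nm at 225 nm/s for weak ones.

2. Score only attachments that start from zero load. Omit those formed before the bead has returned to center.

3. Fit a line to each event's final 200 ms, and use slope against rupture force to obtain r(F). Compliance makes the nominal rate too high.

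4. For every construct and direction, calculate k(F) = r(F)p(F)/S(F). Here p is the rupture-force histogram normalized to unit area, and S is the proportion reaching F.

5. Bootstrap the confidence bands, and test the opposing rupture distributions with the Kolmogorov–Smirnov statistic.

6. Superimpose the plateau rates on these curves, keeping directions separate. This is the deciding comparison. Retain the jump results wherever they agree. Elsewhere, report protocol dependence and program slower deflector transitions to explore it.

7. Run your full motor domain without nucleotide. It should withstand clearly more backward force, showing that your ramps can detect asymmetry.

8. Measure unloaded lifetimes by fluorescence and compare their inverses with your lowest-force rates. Vertical load may make trap release somewhat faster.

9. Cross-link each fusion's helices in the intended registry and compare it with an equivalently cross-linked motor domain. Fusion alone may not fix the conformation.

Your original pattern may hold up. The discrepancy is established for just one fragment, the spike remains a proposed explanation, and no rise time is known to be safe.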